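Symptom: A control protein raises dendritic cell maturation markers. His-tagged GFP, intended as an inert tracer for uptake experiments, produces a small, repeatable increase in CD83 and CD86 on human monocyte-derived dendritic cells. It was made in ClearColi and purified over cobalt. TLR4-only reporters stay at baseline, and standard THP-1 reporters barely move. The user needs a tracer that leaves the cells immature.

Likely cause: Bacterial stimulants, possibly lipoproteins acting through TLR2, have copurified. Neither reporter result excludes them. Standard THP-1 reporters can respond briskly to synthetic lipopeptide and only faintly to this material, probably because they have too little CD14.

Remedy: Use polymyxin B resin despite the absence of TLR4 activity. Longer column washing is unlikely to suffice.

1. Bring the GFP to 1 mg/ml in phosphate-buffered 150 mM NaCl at pH 7.4, keeping some untreated.
2. Add 200 µl of resin per milligram, prewashed twice with endotoxin-free PBS.
3. Keep it mixing at room temperature for 8 hours.
4. Discard the beads, sterile-filter and redetermine the concentration.

Verification: Switch to THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Expose them for 24 hours to matched dilutions of both samples, alongside buffer, ultrapure LPS and lipopeptide. Treated GFP should match buffer at the tracer dose. Otherwise, repeat with fresh resin or use mammalian expression. The benefit on dendritic cells themselves is not established, so recheck CD83 and CD86.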